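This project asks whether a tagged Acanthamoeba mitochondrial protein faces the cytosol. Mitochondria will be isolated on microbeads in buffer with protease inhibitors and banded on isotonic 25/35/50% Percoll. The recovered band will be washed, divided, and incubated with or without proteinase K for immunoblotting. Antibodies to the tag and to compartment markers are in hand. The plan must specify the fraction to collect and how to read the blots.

Taking the 35%/50% interface merely because the protocol mentions proteinase K would leave most of the mitochondria behind. That deeper position is expected when digestion precedes centrifugation, probably because cutting surface proteins frees the organelles from light membranes that buoy them up. Here the enzyme is added only after the band has been recovered, so it cannot affect where they settle. The microbeads do not alter the interface either.

We will therefore collect about 2 mL at 25%/35% as usual, dilute it with 12 mL of isotonic buffer, and pellet it at 15,000 g for 10 minutes. Routine marker blots will confirm its identity. Once inhibitors have been washed out, equal portions will receive buffer alone, protease, or protease with detergent.

Loss of the tag while an intermembrane-space marker persists will indicate that the tagged region faces the cytosol. A tag that disappears only with detergent will be scored as internal. If the intermembrane-space marker is lost without detergent, we will repeat the assay with gentler handling or less enzyme.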